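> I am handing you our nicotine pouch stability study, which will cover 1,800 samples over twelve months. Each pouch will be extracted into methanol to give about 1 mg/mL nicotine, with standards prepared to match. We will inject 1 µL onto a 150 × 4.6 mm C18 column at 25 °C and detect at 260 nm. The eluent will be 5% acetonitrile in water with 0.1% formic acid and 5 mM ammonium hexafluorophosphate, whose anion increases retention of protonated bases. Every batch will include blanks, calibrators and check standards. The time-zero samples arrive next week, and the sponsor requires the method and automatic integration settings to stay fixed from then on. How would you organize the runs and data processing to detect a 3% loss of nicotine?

A 3% loss should be measurable with replicate pouches and bracketing standards, provided the integrator captures the same fraction of the peak all year. Since I cannot change it later, I need to consider whether this method will give one well-behaved peak.

Methanol is much stronger than the eluent, but 1 µL entering a column holding about 1.5 mL would ordinarily be harmless. A microgram of nicotine is also a modest load. Slow changes in detector response should cancel through each batch's calibration.

However, retention here depends on hexafluorophosphate, so I should compare concentrations. Nicotine at 1 mg/mL is about 6 mM. I know its pyridine nitrogen has a pKa near 3, so much of it will be doubly charged in this eluent. That requires roughly 10 mM counterion, against 5 mM hexafluorophosphate in the eluent and none in the injection. The methanol could also displace adsorbed anion at the inlet. Part of the nicotine might therefore run ahead of the rest, giving a shoulder or split peak despite the tiny volume. Mixing may rescue it, so this is a real risk rather than a certainty.

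Would matched standards protect me? They could distort similarly and still pass, while pouch salts and alkaline buffers change the shape in samples. A shoulder counted one month and excluded the next could easily mimic or hide 3%. Diluting into eluent would reduce both the methanol and the counterion demand, and should leave adequate UV signal.

This week I will therefore compare a standard and real extracts, neat and diluted tenfold in eluent, including portions prepared at 97% strength. I expect to adopt the dilution, and will lock it once it gives a single peak and the automatic integration recovers that difference.

After that, I will run each time point in randomized order with the planned blanks, calibrators and bracketing checks, calculate nicotine per pouch from peak area, and estimate loss over time with confidence intervals that include pouch and batch variation. Time zero goes on only after that comparison passes.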